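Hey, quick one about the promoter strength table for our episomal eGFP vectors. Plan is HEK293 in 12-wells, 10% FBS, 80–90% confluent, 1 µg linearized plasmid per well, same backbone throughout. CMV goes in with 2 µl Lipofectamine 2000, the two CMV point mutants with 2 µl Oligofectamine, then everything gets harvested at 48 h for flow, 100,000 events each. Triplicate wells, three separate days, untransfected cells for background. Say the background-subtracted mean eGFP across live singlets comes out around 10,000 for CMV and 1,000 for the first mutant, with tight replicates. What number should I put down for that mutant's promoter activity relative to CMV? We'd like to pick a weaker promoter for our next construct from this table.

The eGFP you measure depends on how much DNA gets packaged, enters cells, escapes endosomes and reaches the nucleus before the promoter does anything. Linear DNA can be degraded along the way, but with the same backbone and cut site, your constructs are equally vulnerable. Translation, eGFP maturation and dilution by division should also be similar.

The step that differs is delivery. Lipofectamine 2000 carries plasmids into HEK293 very efficiently, whereas Oligofectamine is formulated for short oligonucleotides and generally delivers plasmids poorly. More of the mutant DNA will probably stay in the medium or in endosomes, and cells that received none still count in your live-singlet mean. For illustration, 70% versus 7% of cells transfected, at equal brightness, would give your entire tenfold difference with identical promoters. A gap that large is plausible here. Subtracting background won't remove it, and tight replicates just reproduce it. Gating on positive cells won't rescue the comparison either, because copies per cell also depend on the reagent.

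So I wouldn't enter a promoter activity for this mutant. The fluorescence ratio is 0.10, but that probably understates its strength, and it could be as strong as CMV. Transfect all three constructs with Lipofectamine 2000 under identical conditions, ideally with a small, fixed amount of an mCherry plasmid driven by a different promoter. Then divide each mutant's background-subtracted eGFP/mCherry ratio by that of CMV, and choose your weaker promoter from those numbers.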